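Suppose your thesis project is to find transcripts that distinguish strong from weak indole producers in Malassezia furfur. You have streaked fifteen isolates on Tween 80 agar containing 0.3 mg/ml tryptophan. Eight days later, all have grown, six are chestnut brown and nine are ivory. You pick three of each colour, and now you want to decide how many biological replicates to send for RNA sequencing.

No number of replicates will repair wrongly labelled groups. Those ivory plates tell you how the isolates behave on one agar, and at doses up to 0.5 mg/ml that agar can conceal real capacity. The yeast pigments best with tryptophan as its nitrogen, something else as its carbon, and inorganic sulfur available. How much a poor recipe suppresses colour differs between strains. Missing sulfur might explain this agar's weakness, although that is unproven.

Here is what you do. Make a litre of minimal agar from 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Test all fifteen at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, reading unsaturated colour against the zero plates on days 4 and 8.

Now challenge the ivory ones again, on peptone-free mDixon, for about ten days. Your weak group comes only from isolates that grow normally, fail to brown both times and prove low by LC-MS.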